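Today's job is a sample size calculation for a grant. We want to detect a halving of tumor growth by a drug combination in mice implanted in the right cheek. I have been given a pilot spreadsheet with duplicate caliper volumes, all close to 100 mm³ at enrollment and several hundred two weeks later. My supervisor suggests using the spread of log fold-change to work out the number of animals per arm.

The calculation depends on the denominator, and I cannot trust this one. Calipers take in muscle along with a small cheek tumor, so those uniform baselines might represent anything from an established mass to almost nothing. Large tumors tend to read low as well. Halving true growth therefore need not halve measured growth, and the spreadsheet's variance describes a distorted quantity. Duplicates share the distortion.

I need a pilot with imaged volumes, which I will obtain as follows.

1. I will scan at baseline and two weeks later by cone-beam CT, without contrast, using 0.2 mm voxels and five mice per scan.
2. Because tumor resembles nearby soft tissue, I will segment by symmetry. The software will threshold teeth and bone, straighten the head, register it to its mirror image, and subtract the healthy side. It will then filter the excess-thickness map and sum the volume, correcting for voxel sizes altered by warping.
3. I will examine overlays, confirm that tumors remain one-sided, and rescan repositioned animals. Blind measurements of tumor-free cheeks by both methods will establish detection floors.
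4. I will choose an entry size above the CT floor and well above rescan error, allowing for a later start. The main experiment will randomize within blocks of that imaged volume.
5. I will calculate s, the standard deviation of ln(final CT volume/baseline CT volume). For 80% power at a two-sided 5% level, each arm needs approximately 2 × (1.96 + 0.84)² × s²/(ln 2)² mice, plus allowances for small samples and losses.

I cannot rescue the spreadsheet with a conversion factor. The evidence is limited, and CT's absolute accuracy is unverified. Plotting caliper minus CT against size throughout the pilot will show how they differ here.

If imaging is unaffordable, I will propose fixed-day randomization and power the experiment on later absolute volume, noting that this fallback is reasoned but untested.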